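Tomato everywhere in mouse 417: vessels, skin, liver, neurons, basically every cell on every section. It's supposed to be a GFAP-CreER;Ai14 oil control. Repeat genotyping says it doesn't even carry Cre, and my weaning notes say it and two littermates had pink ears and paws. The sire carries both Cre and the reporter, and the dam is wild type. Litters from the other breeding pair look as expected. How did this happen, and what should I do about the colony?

Almost certainly, the reporter recombined in the sire's germline. CreER activity in his germ cells removed the Ai14 stop cassette, and 417 inherited that permanently active allele without inheriting Cre. The pink littermates fit, since body-wide tdTomato is visible in room light. This can happen through leak alone, but check whether he was ever exposed to tamoxifen.

To confirm, look at ear punches under fluorescence or run a PCR specific for the deleted stop. Standard Ai14 genotyping usually won't distinguish the two forms.

For the colony, I would do the following:

- Retire that sire, and don't breed the pink animals, which will transmit the active allele regardless of Cre.
- Screen all his offspring and any of their descendants. Exclude globally red mice, including from past data, and replace 417 as a control.
- Rebuild from the other pair, screening their pups too.
- Where possible, bring Cre from one parent and Ai14 from the other, ideally using a homozygous reporter stock kept free of Cre. If one parent must carry both, try the dam and check her litters.
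- Add an ear fluorescence check at weaning, before any tamoxifen.

His nonfluorescent offspring should be usable, provided their oil controls look clean. If this line also carries a floxed gene, genotype for its deleted allele, because that can recombine in the germline without any color to warn you.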